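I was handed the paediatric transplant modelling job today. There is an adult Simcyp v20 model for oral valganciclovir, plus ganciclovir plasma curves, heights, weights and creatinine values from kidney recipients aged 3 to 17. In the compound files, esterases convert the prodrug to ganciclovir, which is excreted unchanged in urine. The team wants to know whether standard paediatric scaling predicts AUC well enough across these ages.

An oral drug in transplanted children makes me think about the CYP3A4 defaults. In this version, picking Salem for the liver brings a maturing intestinal curve, whereas picking Upreti leaves the intestine without ontogeny. If CYP3A4 removed much of the dose in the gut wall, I would have to enter the gut curve myself and vary it independently.

But these files contain no CYP3A4 pathway. Conversion is by esterases and elimination is renal, so neither curve can move the AUC. I will leave those settings alone and scale as usual.

My effort belongs in kidney function. I will match the virtual children to our patients' ages and body sizes, and make sure their filtration rates reflect those estimated for the grafts. Then I will simulate the recorded doses and work out FE = predicted/observed AUC for each child. I want 10^mean(|log10 FE|) no higher than 2, preferably within 1.25, with little drift across age. Paediatric scaling has a mixed record across groups, so I will check ours against these curves before handing it back.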